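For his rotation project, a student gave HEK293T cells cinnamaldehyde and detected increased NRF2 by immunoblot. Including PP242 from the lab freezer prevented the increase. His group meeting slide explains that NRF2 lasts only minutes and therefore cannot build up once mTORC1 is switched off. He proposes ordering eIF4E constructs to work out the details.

The constructs are premature. A short half-life does not make mTORC1 necessary: these cells can still accumulate NRF2 during starvation or treatment with rapamycin or Torin1, even where PP242 stops them. Support for this is modest and other labs' experience varies, so he should test all four beside vehicle, with and without cinnamaldehyde. Above all, Torin1 must match PP242 in suppressing phospho-S6K and phospho-4E-BP1. If only PP242 shrinks the normalized NRF2 increase, an off-target action is the likeliest explanation. If Torin1 shrinks it too, he should confirm mTOR's role genetically.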